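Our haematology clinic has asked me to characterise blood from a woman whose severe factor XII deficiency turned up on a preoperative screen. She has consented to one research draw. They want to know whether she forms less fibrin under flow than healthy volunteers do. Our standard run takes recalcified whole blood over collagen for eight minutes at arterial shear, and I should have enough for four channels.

I'll make collagen plus immobilised tissue factor my main surface, with plain collagen upstream. Even healthy blood leaves little fibrin on collagen this quickly, so her deficit could be invisible there. Tissue factor raises the baseline without necessarily bypassing factor XII. I'll compare control minus patient coverage on both spots, in absolute units.

Published support is slim and inconsistent. Before her visit, I'll tune the coating so volunteer fibrin accumulates at four to eight minutes, and confirm that blocking XIIa with corn trypsin inhibitor lowers it.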